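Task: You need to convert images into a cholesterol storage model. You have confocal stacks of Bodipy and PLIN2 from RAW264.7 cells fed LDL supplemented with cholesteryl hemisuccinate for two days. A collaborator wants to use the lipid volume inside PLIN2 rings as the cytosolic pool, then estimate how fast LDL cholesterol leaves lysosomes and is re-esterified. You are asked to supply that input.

PLIN2 rings in cells loaded this way can enclose lipid that is still endolysosomal. Treating it all as cytosolic would inflate the estimated export rate. Obtain new stacks that include LAMP-2, and trace profiles across the ringed deposits in individual slices. Assign cores between LAMP-2 peaks to endolysosomes, with a cutoff that leaves acetylated LDL droplets negative. Supply only PLIN2-positive volume lacking a LAMP-2 ring as the droplet pool, and list double-positive and unresolved volumes separately. The effect is not consistent across labs, so measure its extent in your cells before fitting.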